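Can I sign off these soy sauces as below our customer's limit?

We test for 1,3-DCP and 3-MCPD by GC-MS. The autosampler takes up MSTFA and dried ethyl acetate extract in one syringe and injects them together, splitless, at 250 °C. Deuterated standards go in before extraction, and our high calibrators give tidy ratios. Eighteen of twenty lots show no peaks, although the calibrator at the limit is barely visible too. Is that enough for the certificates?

Best answer: Not yet, because a failing lot could also look blank. Your silylation happens in the liner. MSTFA boils near 130 °C, so at 250 °C it probably leaves before the reaction finishes. Deuterated standards suffer equally, which keeps the ratios tidy while sensitivity disappears.

Set the inlet to 100 °C with 60 seconds splitless, using a deactivated retention gap and propylene carbonate as keeper. Results differ between laboratories, so check temperatures on both sides, with about four injections each. Choose by the weaker analyte's absolute area and precision. Going too cold impairs reaction and transfer.

Even at the best setting, expect under half the response of an equal amount fully derivatized in a sealed vial. If your inlet is programmable, start at 60 °C and ramp at 2 °C/s to 250 °C, with 120 seconds splitless, to recover more.

Recalibrate with the same injection, and run blanks after high standards. Then rerun the lots, and sign only if sauce spiked at the reporting limit is measured reliably.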